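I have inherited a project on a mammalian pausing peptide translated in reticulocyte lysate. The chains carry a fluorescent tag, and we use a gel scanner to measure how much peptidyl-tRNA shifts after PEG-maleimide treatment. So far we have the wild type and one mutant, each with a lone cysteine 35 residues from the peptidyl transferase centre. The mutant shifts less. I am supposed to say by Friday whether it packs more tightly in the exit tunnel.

For now I can report only accessibility. Whatever the detector, exposed cysteines plateau at a level specific to each construct, so my mutant could be extended and simply have a lower ceiling.

I will scan positions 20 to 45 in five-residue steps, going further if the floor or plateau is missing. For each construct, I will divide shifted/(shifted + unshifted) by its own plateau and find where that ratio crosses one half. A crossing farther from the transferase centre means greater compaction. Bacterial boundaries may not transfer, so I also need compact and extended references.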